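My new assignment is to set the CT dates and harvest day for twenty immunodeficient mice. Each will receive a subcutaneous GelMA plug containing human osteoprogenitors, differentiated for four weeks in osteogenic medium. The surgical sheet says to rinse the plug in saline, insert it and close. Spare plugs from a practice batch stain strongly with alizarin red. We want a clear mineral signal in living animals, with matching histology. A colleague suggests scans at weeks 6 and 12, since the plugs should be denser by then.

The signal in these scans starts as mineral deposited in the dish, where the medium keeps encouraging it. Once implanted, the plug loses that support. Our surgical sheet includes no BMP-2 or other osteoinductive factor, so the mineral may shrink away. I should expect it to be detectable in weeks 1 to 3, with little or none from about week 5. Both suggested dates could miss it entirely.

First, I will confirm that no BMP-2 is planned. If the group needs a lasting target, trabecular bone or marrow, we should add it at implantation, and check the origin of the mineral if a host contribution matters. Any published timetable I borrow must come from implants treated like ours, which may mean the control arm.

Second, assuming we go without it, I will book scans for weeks 1, 2 and 3, with harvest no later than week 3. This is the decision that matters most.

Third, I will give the new plugs a supersaturated calcium and phosphate treatment during the first three days of induction to help early visibility, accepting that some mineral may precipitate chemically. I will check them by CT before surgery. Neither a bright scan nor strong staining tells me that the mineral will last.

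Fourth, I will run a few mice ahead of the rest, scanning at baseline and weekly through week 5 with a fixed threshold and a hydroxyapatite phantom. Mineral content equals mineralized volume × mean mineral density, and retention equals that content divided by the same plug's baseline content. I will place the harvest before retention drops substantially and confirm mineral in the explants by histology.

The evidence behind this window is slim, and donor, gel and mineral load could all shift it. I cannot promise a peak week or a Hounsfield value, so the pilot will fix the final date.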